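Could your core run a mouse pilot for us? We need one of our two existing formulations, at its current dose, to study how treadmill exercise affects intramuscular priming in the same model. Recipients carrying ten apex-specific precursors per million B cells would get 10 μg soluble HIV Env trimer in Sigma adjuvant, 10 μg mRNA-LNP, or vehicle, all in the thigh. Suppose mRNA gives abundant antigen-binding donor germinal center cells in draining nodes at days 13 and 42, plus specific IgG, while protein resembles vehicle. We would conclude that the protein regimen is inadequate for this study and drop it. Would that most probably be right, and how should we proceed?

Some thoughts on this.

The first thing I'd ask is whether the mRNA result could be misleading. Lipid nanoparticles are adjuvants as well as carriers, so they could enlarge germinal centers without recruiting your rare precursors. But antigen-binding donor cells at both days 13 and 42, together with specific IgG, would be very hard to explain by inflammation alone.

Could the protein failure be misleading instead? Sigma adjuvant contains oil and detergent, which might disturb an apex epitope that depends on an intact trimer. Soluble trimer also exposes a base that can attract competing host B cells. Either could matter at ten precursors per million, but both would be shortcomings of the very formulation you are testing. Since you won't be reformulating or changing the dose, they wouldn't alter your choice. Nor does it matter that 10 μg of RNA and 10 μg of protein deliver different amounts of antigen.

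That leaves a response we simply missed. An emulsion might shift the timing, but two samples a month apart make a useful hidden response unlikely. Both formulations go into the thigh, so drainage should be similar, and serum IgG gives a readout independent of which nodes we collect.

Finally, nanoparticles can cause soreness and brief malaise, which could reduce running just after injection. That affects how you deliver the exercise, but it doesn't favor a regimen with no measurable priming.

So yes, on those results you would most probably be right to drop this protein regimen, without implying that soluble trimers fail generally. I'd run the pilot as designed and, if it comes out that way, take mRNA-LNP at its current dose into exercised and sedentary groups, recording how much running each mouse actually completes.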